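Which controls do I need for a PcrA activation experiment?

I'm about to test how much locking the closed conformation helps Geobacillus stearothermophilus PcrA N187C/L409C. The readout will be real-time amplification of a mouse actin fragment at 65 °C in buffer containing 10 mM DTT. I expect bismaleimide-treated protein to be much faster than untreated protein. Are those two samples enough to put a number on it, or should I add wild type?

The signal from your untreated tube will come from any unlocked molecules plus those that have locked themselves. Positions 187 and 409 are about 4 Å apart in the closed state, and the cysteines spontaneously form a disulfide that keeps the enzyme there. It drives amplification in your 10 mM DTT. At your temperature, you need more than around 50 mM to inhibit it.

So assume your control is at least partly locked. If activities add linearly and the two kinds of lock are equally good, a locked fraction f limits apparent activation to 1/f. With half already locked, you would see twofold at best, however large the true effect.

Wild type won't settle this, since other substitutions and batch variation could contribute to any difference. Work from a single mutant preparation instead.

First, make your reference by reducing an aliquot, removing the reductant and adding bismaleimide without delay.

Next comes the essential part. Run the reference and the untreated protein side by side in 0, 10, 50 and 100 mM fresh DTT. Use the same enzyme concentration, low enough that helicase limits the reaction. High DTT opens the disulfide while largely sparing the chemically bridged enzyme, so look for the dose that hits untreated protein hardest and leaves the reference working. If none distinguishes them, try a single-cysteine variant as your baseline.

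If you pretreat, a reasonable first attempt is 100 mM DTT at pH 8 for 30–60 minutes at room temperature. The disulfide can come back, so both reactions still need your selected dose throughout. To claim full reduction, first acid-quench a sample, alkylate it under denaturing conditions, and check by mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Quote your activation from the two samples at the selected DTT dose.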